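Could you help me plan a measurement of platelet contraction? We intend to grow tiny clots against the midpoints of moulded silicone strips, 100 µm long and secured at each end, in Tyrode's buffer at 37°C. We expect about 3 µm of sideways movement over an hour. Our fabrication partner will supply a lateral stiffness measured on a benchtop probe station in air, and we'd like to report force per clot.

Start by comparing dry and wet stiffness. Certain printed silicone beams measure several times less stiff in liquid, so air values overstate forces. Your moulded strips may or may not share that behavior.

Probe a few strips laterally at their midpoints in air, then probe the same ones in warm buffer over an hour, recalibrating the probe for each environment. Bend them 3–4 µm when wet. Agreement means the supplied stiffness stands, and disagreement means you use the buffer value. Report stiffness times displacement where the wet response is linear, and take force from the measured curve elsewhere.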